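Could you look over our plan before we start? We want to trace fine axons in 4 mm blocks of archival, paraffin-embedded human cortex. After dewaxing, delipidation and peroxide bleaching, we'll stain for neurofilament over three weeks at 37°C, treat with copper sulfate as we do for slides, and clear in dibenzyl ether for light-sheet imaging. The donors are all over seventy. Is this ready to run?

One step has been carried over from a different format: a treatment meant to darken the background, applied when the label is already in place. Such a treatment reaches everything in the specimen, so it can dim the label too, and a cost that is tolerable on slides may not be tolerable elsewhere.

Your copper bath is aimed at lipofuscin, but it will also meet the stained axons. In cleared blocks, this order can suppress specific signal along with background, probably by acting on the bound fluorophores. The finest fibres could drop out of view, leaving you to report a sparser network than exists. Don't count on washing to recover them.

Move the copper ahead of all antibodies. After bleaching and two one-hour PBS washes, shake the blocks gently in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours at room temperature in darkness. Wash twice in PBS for an hour each, then overnight. The suppression lasts through weeks of staining and clearing.

Labs report mixed results, so first compare matched pieces with and without pretreatment, including no-primary controls. At identical settings, measure background and background-subtracted signal at both surface and centre. Pigment should fade while the axons stay bright.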